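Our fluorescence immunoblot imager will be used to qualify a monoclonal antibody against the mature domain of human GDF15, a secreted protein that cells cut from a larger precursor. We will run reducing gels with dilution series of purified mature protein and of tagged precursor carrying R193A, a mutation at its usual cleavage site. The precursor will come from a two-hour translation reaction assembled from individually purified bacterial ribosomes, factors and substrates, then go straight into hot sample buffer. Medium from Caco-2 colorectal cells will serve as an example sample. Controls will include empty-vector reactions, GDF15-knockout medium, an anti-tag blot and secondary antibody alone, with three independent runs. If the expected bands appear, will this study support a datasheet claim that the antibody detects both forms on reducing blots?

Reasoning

The claim depends on each test lane containing the form you say it does, so the first question is whether your precursor could be cut before reaching the gel. In cells, furin and related enzymes do that, and in a crude extract other proteases might cut nearby despite R193A. Your reaction is assembled from purified bacterial components, however, so it has no furin and very little protease activity. Going straight into hot sample buffer leaves almost no further opportunity for cleavage.

Translation can also yield shorter products through premature stopping or internal initiation, and the ribosomal proteins and factors will enter the lane with them. Neither should mislead you. The full precursor runs at roughly 35 kDa plus its tag, far from the mature monomer at about 12 to 13 kDa. The anti-tag blot independently locates it, while the empty-vector reaction reveals any antibody binding to the translation machinery.

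Next, could this precursor present a different epitope from the natural one? Residue 193 lies upstream of the mature domain, which begins at 197, so the mutation leaves the target sequence intact. The bacterial system will not glycosylate the protein or reliably form its disulfides, but the glycosylation site is in the propeptide, and reduction and heating remove the disulfides and folding from both forms anyway. Those differences would matter more for a claim about native protein.

Finally, Caco-2 medium may contain mostly mature protein, along with serum proteins if you use serum. A missing precursor band there would not undermine you, because the defined standard establishes precursor recognition. Knockout medium tests whether the bands depend on GDF15, and secondary antibody alone exposes background from detection.

Yes, I am confident that the expected bands, tracking the dilutions across three runs with clean controls, would support a claim that the antibody detects both precursor and mature GDF15 on reducing blots. Go ahead as planned.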